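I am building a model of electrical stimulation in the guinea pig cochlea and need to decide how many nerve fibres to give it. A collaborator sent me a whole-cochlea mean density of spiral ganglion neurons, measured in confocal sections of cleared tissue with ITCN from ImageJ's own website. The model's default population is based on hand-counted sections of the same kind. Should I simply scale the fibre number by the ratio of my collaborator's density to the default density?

Ask for a recount with the UC Santa Barbara version of ITCN at threshold 0.1, or multiply the supplied density by about 0.63 before taking your ratio. The version your collaborator used is reportedly fixed at 0.0 and overcounts, which would give your model roughly 60% too many fibres. Confirm first that their dialog has no threshold field and that nobody has already corrected the value. The factor is only loosely established, so request blind manual counts of identical areas across all turns, and prefer the resulting manual-to-automated ratio.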